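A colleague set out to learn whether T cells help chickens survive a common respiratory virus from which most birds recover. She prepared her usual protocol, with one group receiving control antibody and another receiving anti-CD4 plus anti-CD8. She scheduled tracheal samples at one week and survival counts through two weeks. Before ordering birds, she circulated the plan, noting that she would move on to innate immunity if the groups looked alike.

Concluding that T cells are irrelevant from similar curves would confuse a small net effect with no effect. The subsets can damage tissue and keep each other in check, so animals missing both can outlive those missing one. Her early sampling could also overlook delayed clearance.

She should add anti-CD4 alone and anti-CD8 alone to the same run, sizing all four groups for the smallest single-depletion effect worth finding. A few extra birds should confirm selective depletion in the airway. Treatment and daily weighing should continue through recovery, with tissue virus measured in survivors at roughly three weeks.

The analysis needs three log-rank comparisons with control, each at 0.05/3, plus corrected comparisons of double against single treatment. Any survival difference deserves follow-up, as does slower growth or persistent virus. She should move on only if confidence intervals for every depletion exclude worthwhile effects.

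Chickens may show no reversal, since it comes from one immunodeficient mouse model and other mouse findings vary. Comparing survival, growth and late virus across her four groups will test that.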